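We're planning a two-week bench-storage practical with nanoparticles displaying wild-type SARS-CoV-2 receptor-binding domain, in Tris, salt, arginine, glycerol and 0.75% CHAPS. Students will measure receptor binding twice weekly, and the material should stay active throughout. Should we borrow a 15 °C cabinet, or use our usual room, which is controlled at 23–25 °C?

Best answer: That much detergent is worth noticing, because a weak binder in huge excess can tip a protein towards unfolding. Scaffolded trimers of this domain melt at about 37 °C in 0.75% CHAPS, compared with 49 °C without it. CHAPS is the probable cause, though other labs get mixed results, and a different protein or detergent would need its own melting curve.

For that shift to spoil your practical, the samples must get warm enough to approach the lowered transition. Your room stays about 12 °C short of the midpoint, right where a hold in this buffer belongs. These nanoparticles keep for four weeks at 22–27 °C in your formulation, and you need only two. Use the usual room, and run the binding measurements as scheduled.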